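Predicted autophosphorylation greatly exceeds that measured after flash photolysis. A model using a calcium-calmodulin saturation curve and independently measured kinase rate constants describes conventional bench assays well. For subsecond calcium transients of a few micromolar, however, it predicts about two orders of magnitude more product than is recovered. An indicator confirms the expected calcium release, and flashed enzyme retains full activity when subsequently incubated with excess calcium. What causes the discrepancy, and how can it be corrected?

The likeliest cause is that the saturation curve assumes calmodulin equilibrates instantly with calcium. At a few micromolar, the C-lobe takes tens of milliseconds or longer to load, while the fast N-lobe is only partly occupied. Calmodulin must then bind the kinase. Assuming this is CaMKII, autophosphorylation requires two neighbouring active subunits, so a tenfold overestimate of occupancy can produce a hundredfold excess of product. Bench assays last long enough to hide the delay.

To correct the model:

1. Replace the curve with rate equations for each lobe and for kinase binding, using rates appropriate to your temperature and magnesium concentration. Keep the measured catalytic rate fixed.
2. Include partly loaded calmodulin bound to kinase, and slower calcium release from these complexes, since both matter at subsaturating calcium.
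3. Drive the model with the measured free calcium time course, starting from the preflash level. Use a fast, low-affinity indicator to avoid distorting the transient.
4. Confirm that long incubations still reproduce the bench results.

The most direct test is to vary pulse duration at fixed calcium amplitude. Slow activation predicts a lag, after which the rate approaches the equilibrium prediction.

If the deficit persists with long pulses, run a bench assay in photolysed cage solution at the same measured free calcium. Low activity there implicates the mixture, particularly magnesium sequestration if the cage is DM-nitrophen. Restore free magnesium or switch to the more calcium-selective NP-EGTA.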